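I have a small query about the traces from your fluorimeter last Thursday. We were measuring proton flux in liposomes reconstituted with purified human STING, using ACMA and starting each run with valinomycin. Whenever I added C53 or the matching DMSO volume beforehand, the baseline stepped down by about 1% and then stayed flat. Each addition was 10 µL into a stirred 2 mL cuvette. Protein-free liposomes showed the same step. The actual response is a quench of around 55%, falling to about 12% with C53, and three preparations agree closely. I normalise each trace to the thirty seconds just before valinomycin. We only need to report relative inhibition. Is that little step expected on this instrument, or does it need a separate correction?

A step that small is expected when adding solvent to a cuvette, and it needs no separate correction. Adding 10 µL to 2 mL dilutes the ACMA by 0.5%, which accounts for about half of it. The remainder is plausibly a small effect of DMSO on the dye's fluorescence or membrane partitioning. Because it also occurs with DMSO alone and with protein-free liposomes, it isn't specific to C53 or STING, and the flat baseline afterwards gives no sign of an induced leak.

Your normalisation already removes the step, provided the thirty-second window begins after the signal has settled. Subtracting it again would correct it twice.

Calculate inhibition for each preparation against its own DMSO control, then report the mean and spread of the three. Your figures give 100 × (1 − 12/55), or about 78% inhibition of the total quench. If the protein-free liposomes quench appreciably after valinomycin, subtract that response from both values to obtain the STING-dependent inhibition. Read every trace at the same time after valinomycin, and describe the result as inhibition of ACMA quenching, since the dye's response isn't strictly proportional to proton flux.

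For the methods, you could write, "Fluorescence was normalised to the mean of the 30 seconds preceding valinomycin addition, after equilibration with C53 or vehicle (0.5% DMSO)."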